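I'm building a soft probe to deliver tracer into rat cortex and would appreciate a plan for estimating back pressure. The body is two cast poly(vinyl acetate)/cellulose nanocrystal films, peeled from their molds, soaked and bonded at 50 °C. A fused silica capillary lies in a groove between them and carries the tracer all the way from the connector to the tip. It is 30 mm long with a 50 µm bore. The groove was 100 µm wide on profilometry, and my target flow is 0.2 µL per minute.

Base the estimate on the capillary bore and carry on with your present assembly.

When a groove in this composite is itself the fluid passage, soaking and warm bonding can take away most of its depth, and a wide roof can stick down after implantation. That calls for pressing on the mold and a narrower channel. In your probe, the liquid travels entirely inside silica, which neither softens in water nor deforms at 50 °C. The polymer can settle around the tube without changing the flow path.

Apply the Hagen–Poiseuille equation, ΔP = 128μLQ/(πd⁴), where μ is viscosity, L is length, Q is flow and d is bore diameter. With a viscosity of 0.001 Pa·s, your figures give about 0.65 kPa. Check the supplier's bore tolerance, since a 5% difference in diameter changes the answer by about 20%.

Allow separately for the supply line and tissue back pressure. Before surgery, filter the tracer, prime the line, check that the connector is tight and verify the delivered volume at the tip.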